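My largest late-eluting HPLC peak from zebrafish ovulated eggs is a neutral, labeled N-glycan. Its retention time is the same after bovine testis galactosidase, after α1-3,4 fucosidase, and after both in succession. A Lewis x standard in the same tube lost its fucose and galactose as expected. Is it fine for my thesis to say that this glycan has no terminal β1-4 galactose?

No, those digests cannot establish that. Zebrafish egg glycans can carry an additional β1-4 galactose on top of Lewis x galactose. It resists the bovine enzyme and keeps the fucosidase from working, and your standard lacks this feature. Double resistance is actually a reason to suspect it.

Check by LC-MS for surplus hexose and by MS/MS for a Hex2HexNAc1dHex1 antenna fragment. Then establish linkage with a β1-4-specific galactosidase proven on galactose linked to galactose, or with methylation analysis and NMR. Until then, describe the peak as "resistant, unresolved."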